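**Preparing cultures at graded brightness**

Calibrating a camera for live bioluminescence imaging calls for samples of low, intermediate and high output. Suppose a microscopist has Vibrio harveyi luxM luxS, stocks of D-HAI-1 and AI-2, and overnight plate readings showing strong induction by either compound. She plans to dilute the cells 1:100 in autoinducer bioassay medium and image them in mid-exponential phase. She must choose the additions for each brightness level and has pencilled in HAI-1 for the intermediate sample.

The choice begins with an inventory of signals at the moment of imaging. This mutant still synthesizes CAI-1, which builds up mainly around stationary phase. An overnight response credited to HAI-1 may therefore belong to two signals. In a young culture, receptors lacking AI-2 and CAI-1 continue to phosphorylate the relay, leaving too little LuxR for much light. HAI-1 alone should give only about 0.1% of the AI-2 output, making the intended intermediate sample almost dark.

Build the series around AI-2 instead. Cross the two compounds at zero and several doses from 0.1 to 25 µM, and read at the intended imaging density. Subtract the blank, divide by optical density, and select conditions with the desired spacing. HAI-1 alone is a candidate for the lowest level, and AI-2 at about 5 µM for a high one. For steps between them, try 0.1 µM AI-2 with and without 0.1 µM HAI-1, which can double its effect.

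These proportions are not consistent across laboratories, and the role of CAI-1 remains an inference. Compare early and late readings of the local strain before fixing the series.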